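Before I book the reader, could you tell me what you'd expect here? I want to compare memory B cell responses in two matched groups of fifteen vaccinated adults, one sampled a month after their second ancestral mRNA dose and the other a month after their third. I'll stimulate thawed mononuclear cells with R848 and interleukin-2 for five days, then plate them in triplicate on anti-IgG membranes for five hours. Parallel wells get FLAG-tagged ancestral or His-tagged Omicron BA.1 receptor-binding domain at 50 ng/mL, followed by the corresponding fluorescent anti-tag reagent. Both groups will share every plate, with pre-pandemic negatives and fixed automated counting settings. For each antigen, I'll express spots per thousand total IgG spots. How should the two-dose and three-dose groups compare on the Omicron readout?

A third ancestral dose expands the memory pool and recruits cells that have had months to mature, improving recognition of variants. The question is whether your assay preserves that difference.

Unequal FLAG and His detection could distort the Omicron-to-ancestral ratio. However, both groups' Omicron wells use the same probe, reagent and settings, so a sensitivity difference largely cancels. It could not plausibly reverse the group ranking.

Probe supply is also adequate. At roughly 30 kDa, 50 ng/mL is about 1.7 nM, or 10^11 molecules per 100 µL. A hundred spots containing roughly 10^7 antibodies each offer only about 2 × 10^9 sites. That concentration does favour tight binders, since occupancy is about 60% at a Kd of 1 nM but under 2% at 100 nM. Missing weak binders should, if anything, widen the advantage of the more mature three-dose response.

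The denominator could saturate. Specific cells may be only around 1% of IgG secretors, so a well with 50 specific spots contains thousands in total, while a reader resolves several hundred. Plate the total IgG wells at roughly 20- to 100-fold fewer cells and correct for the dilution.

I would expect the three-dose group to give more Omicron spots per thousand IgG spots, roughly two- to fourfold, with overlap between individuals. The two-dose group should still be mostly above your pre-pandemic negatives. Ancestral counts should rise too and will probably exceed Omicron counts in both groups, although the size of that strain gap depends partly on the tags.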